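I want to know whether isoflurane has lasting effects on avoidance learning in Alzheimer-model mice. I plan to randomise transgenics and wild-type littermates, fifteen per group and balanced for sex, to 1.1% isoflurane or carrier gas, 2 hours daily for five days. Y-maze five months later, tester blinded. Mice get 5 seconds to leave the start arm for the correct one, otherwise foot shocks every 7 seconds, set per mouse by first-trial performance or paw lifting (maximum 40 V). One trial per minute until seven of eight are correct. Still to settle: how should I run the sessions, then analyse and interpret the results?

Could individual voltages create a learning difference? That would require systematically unequal motivation, but a blinded tester titrating to the same response works to equalise it, and any sedation is long gone. I'll keep the titration and report voltages by group.

I'll interleave groups at a consistent time of day, clean between mice, counterbalance the correct arm and preset a trial cap. I'll analyse trials to criterion by genotype, treatment and their interaction, including sex and censoring mice that reach the cap. Wrong-arm choices and late departures will be secondary outcomes.

More trials after isoflurane will indicate lasting impairment, fewer will indicate improvement, and an interaction will mean that transgenics respond differently.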